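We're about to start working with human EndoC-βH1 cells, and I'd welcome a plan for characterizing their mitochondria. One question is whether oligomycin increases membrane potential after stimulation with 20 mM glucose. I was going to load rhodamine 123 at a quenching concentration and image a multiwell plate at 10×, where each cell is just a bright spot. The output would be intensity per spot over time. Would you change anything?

Add a high-resolution session before relying on those plates. In the rat lines INS-1E and INS-1 832/13, oligomycin at high glucose causes the mitochondria to lose fluorescence. Since the conventional analysis takes their brightness as fixed, it mistakes the darker cell for a hyperpolarized one. Whether your human line does this has not been established, and your spots cannot separate mitochondrial dimming from loss of cytosolic dye. Nuclear fluorescence can, because it follows the cytosolic pool.

Seed two glass-bottomed wells and load them exactly as you would the plates. Use optics that show nuclei and mitochondria distinctly, such as a 60×, NA 1.4 widefield lens sampled at 0.18 µm per pixel. In the first well, film a resting period followed by glucose, 2 µg/mL oligomycin and lastly 1 µM FCCP. Treat the second identically, but swap oligomycin for its solvent.

Build three traces per cell. The first is your ordinary whole-cell intensity. The second is mitochondrial fluorescence, which you can isolate with a spatial high-pass filter and which will reveal any dimming. The third, and the one that decides the matter, is nuclear. Combine all mitochondrial frames into a maximum projection, and draw a region within each nucleus that no mitochondrion touches at any time. Read its intensity from the unfiltered frames, minus background.

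Next, make sure that glucose lowers this nuclear signal and FCCP lifts it. If either response is absent, do the project with calibrated, nonquenching TMRM.

With both responses present, compare oligomycin with solvent. If nucleus and whole cell both decline further with the drug, hyperpolarization is supported, and you can use the 10× assay for its direction, calibrating when you need a magnitude. If the whole cell declines while the nucleus holds level, do not report hyperpolarization, and collect your oligomycin data from verified nuclear regions at high resolution.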